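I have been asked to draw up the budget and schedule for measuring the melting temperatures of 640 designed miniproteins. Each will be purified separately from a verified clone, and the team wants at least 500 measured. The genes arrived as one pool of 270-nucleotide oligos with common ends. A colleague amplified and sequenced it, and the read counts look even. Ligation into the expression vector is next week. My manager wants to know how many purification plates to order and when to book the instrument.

Both answers depend on how many different perfect clones we get. I could simulate picking from the read counts, but we will pick colonies, and those reads describe DNA that has yet to be ligated, transformed and plated. Those steps can severely distort a balanced pool, even with matching lengths and ends. The simulation is a best case that may be tens of percentage points too high. For now I will budget for the possibility of only about 320 proteins. That allowance rests on little evidence, and some pools clone evenly, so I need our own measurement before booking.

I will ask for far more independent transformants than picks, with a short outgrowth because siblings add no diversity. The essential expense is to scrape representative plates holding many more colonies than we will pick and sequence their plasmids with minimal amplification. Other plates from that transformation get saved for picking.

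After downsampling both datasets to equal counts, I will check for weak correlation, missing genes and a higher Gini coefficient. A few dozen individually sequenced clones will give me u, the fraction of picks that are pure and readable, and q, the sequence-perfect fraction. They cannot establish coverage.

Each gene's frequency in the scrape is p. Expected recovery after N picks is the average of 1 − (1 − u·p·q)^N over all 640 genes, with undetected ones entered as zero. I need the N where this reaches 500/640, plus a margin for failed purifications.

If the curve levels off below that, extra picking will mostly buy duplicates. I should therefore reserve money and time for independent recloning or a smaller synthesis of the missing genes. We will pick in batches, plot distinct perfect genes against picks, revise if we fall behind, and stop when finding another costs more than remaking it. The purification order waits for the scrape data.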